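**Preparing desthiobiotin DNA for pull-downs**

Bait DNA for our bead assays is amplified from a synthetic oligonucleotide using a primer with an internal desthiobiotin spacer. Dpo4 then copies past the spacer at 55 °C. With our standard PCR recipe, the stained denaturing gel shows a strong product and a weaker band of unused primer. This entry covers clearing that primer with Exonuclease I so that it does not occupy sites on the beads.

Dpo4 stays active at 37 °C, where leftover primers can pair and be extended into exonuclease-resistant dimers before they are digested.

1. Column-purify straight after the 55 °C step, because removing Dpo4 and dNTPs prevents extension. Omit this only when sensitive denaturing PAGE detects no primers.
2. Supply magnesium with 1X ThermoPol buffer, then digest at 37 °C, since primers can carry through columns.
3. Inspect gels from before and after digestion for new short bands, because primers also disappear by forming dimers and the evidence for this remedy is only qualitative.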